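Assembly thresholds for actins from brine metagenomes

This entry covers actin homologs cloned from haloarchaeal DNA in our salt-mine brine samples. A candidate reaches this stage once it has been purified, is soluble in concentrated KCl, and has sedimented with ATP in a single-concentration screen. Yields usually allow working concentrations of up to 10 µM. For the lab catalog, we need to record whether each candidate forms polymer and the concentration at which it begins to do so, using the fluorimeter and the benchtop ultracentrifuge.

A candidate scored from a brief scattering trace may be wrongly cataloged as unable to assemble. Haloarchaeal actin can pellet while giving no optical signal until a crowder is added, which makes step 4 the most important one.

1. Use a BCA assay for candidates lacking tryptophan, because A280 will be unreliable.
2. Measure the critical concentration (Cc) without PEG. Give a dilution series 2.5 mM MgATP for three hours at 37 °C and centrifuge for 30 minutes at about 436,000 × g. Extrapolate pelleted versus total protein to zero pellet, since inactive protein can prevent a supernatant plateau.
3. Transfer fresh protein into 10 mM HEPES at pH 7 with 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP. Leave out nucleotide so that you control when assembly starts.
4. Test the top concentration with 3 mM MgATP, both with and without 17.6% PEG 8000. Matched ADP and protein-free samples expose nonspecific scattering. Tune PEG until only ATP gives a clear response, and drop it for candidates that scatter well unaided. Record final salt and check for crystals, since PEG can precipitate KCl.
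5. Incubate tubes bracketing the pelleting Cc for three hours at 37 °C, then measure 315 nm scattering at 90°. Remeasure some later, because unfinished assembly distorts the threshold.
6. Subtract blanks with the same PEG content and fit I = b + m·max(0, C − Cc), where I is intensity, C is total protein and m is slope. Several points must fall below Cc to define the baseline b.
7. Enter both estimates as apparent. They should be similar, but crowding can alter assembly.

The PEG level and timing have support from just one protein, so pilot every candidate. Do not catalog bundle stability as native behavior, because PEG can suppress disassembly. Negative-stain grids make poor confirmation because this buffer crystallizes on them.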